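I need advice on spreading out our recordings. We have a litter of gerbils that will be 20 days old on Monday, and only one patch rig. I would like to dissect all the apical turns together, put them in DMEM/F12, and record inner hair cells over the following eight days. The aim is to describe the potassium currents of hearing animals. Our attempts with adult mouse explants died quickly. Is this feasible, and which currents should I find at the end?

It is feasible, since apical gerbil inner hair cells of this age remain recordable for at least eight days. However, pooling the days would mix mature and regressed cells. In your medium, expect fast BK current to vanish by about day 5, leaving a large, slow delayed rectifier. Expect the immature inward rectifier I_K1 to return as well, reaching about 100 pA by day 8. Millimolar calcium closes most resting transducer channels and removes the depolarisation that sustains maturity.

1. Record some tissue on Monday as your mature reference.
2. Keep the rest at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin.
3. In half the dishes, buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, checking the concentration in your medium. This matters most, because it increases resting transducer current and helps preserve BK. Using 40 mM potassium is less effective.
4. Measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV.
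5. Subtract that early current from the steady current at about 160 ms, at the same voltage, to obtain the delayed rectifier.
6. Measure the mature KCNQ4 current as the peak minus the steady deactivating inward current at −124 mV.
7. Hyperpolarise from −64 mV to find I_K1, which activates and rectifies inwardly, whereas KCNQ4 deactivates. Do not fit leak at very negative voltages, or you will subtract real I_K1.
8. Compare the media day by day and against Monday's cells. Do not judge maturity by resting potential, which can barely move when I_K1 replaces KCNQ4.

These timings come from few cells, so let your own time course confirm them. KCNQ4 loss is unconfirmed in explants, and survival is not established for basal cells, outer hair cells or older tissue.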